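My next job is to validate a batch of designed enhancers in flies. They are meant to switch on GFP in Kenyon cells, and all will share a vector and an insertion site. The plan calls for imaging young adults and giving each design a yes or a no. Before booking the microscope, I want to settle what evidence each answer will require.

A yes needs GFP in the right cells. A no needs proof that those cells are there, since dark lines in these screens can lack the Kenyon cell marker Dachshund too. An enhancer in such a line might still work in normal cells. So I'll stain for both proteins, with a positive line and the host stock in the same batch, and check that Dachshund appears elsewhere in each brain, restaining if it doesn't. Normal Kenyon cells without GFP will earn a no. Where that region lacks both signals, I'll write "inconclusive".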